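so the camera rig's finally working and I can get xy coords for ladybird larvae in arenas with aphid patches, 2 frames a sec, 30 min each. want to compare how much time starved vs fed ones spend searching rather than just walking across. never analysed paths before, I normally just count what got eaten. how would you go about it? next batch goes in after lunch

I'd fit a two-state hidden Markov model, using moveHMM or momentuHMM in R. It uses step lengths and turning angles to separate slow, twisty searching from faster, straighter walking, giving you time spent in each per larva.

For this afternoon, mix starved and fed larvae across arenas and run order, keep instar and aphid numbers consistent, and clean arenas between runs, since larvae respond to each other's tracks. Film a ruler, record the patch positions and keep the videos.

Thin the tracks to a point every one or two seconds, so steps exceed tracking jitter. Cut out feeding and resting bouts, splitting the track there, or a larva eating an aphid will count as searching. Fit both groups together so searching means the same thing in each, try several starting values, and check the labels against a few videos from each group. If starved larvae simply walk faster, let step length vary with treatment.

Then compare the proportion of moving time spent searching, with one value per larva, using beta regression or a Wilcoxon test. Around 20 larvae per group is a reasonable start.

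If wide loops around patches get labelled as walking, try a third state for them, or a group that searches more widely could seem to search less. If the states don't match the videos either way, classify ten-second windows by straightness (net displacement divided by path length), with a cutoff chosen from hand-scored clips. Keep counting what got eaten, too, because a meal itself triggers tight searching.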